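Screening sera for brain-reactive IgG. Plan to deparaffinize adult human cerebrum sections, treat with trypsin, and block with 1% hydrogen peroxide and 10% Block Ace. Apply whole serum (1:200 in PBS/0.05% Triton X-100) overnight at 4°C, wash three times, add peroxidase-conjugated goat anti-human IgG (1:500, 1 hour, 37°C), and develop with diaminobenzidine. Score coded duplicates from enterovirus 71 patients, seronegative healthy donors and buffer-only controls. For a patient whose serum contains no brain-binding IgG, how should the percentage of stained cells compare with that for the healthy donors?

Whole serum brings more than IgG to the section, so I would first ask whether its other components could stain neurons or glia. To do that, they would have to remain after three washes and either bind the conjugate or oxidise diaminobenzidine themselves. At 1:200 on blocked tissue, albumin, complement and traces of haemoglobin are unlikely to do either appreciably. Bound IgM or IgA could be detected if your conjugate recognises light chains, which a gamma-chain-specific reagent avoids. Even then, shifting the comparison would require a marked difference between that patient and the donors.

The more tangible background comes from putting anti-human IgG on human tissue. It can detect IgG already present in vessels and in cells that took up leaked plasma around the time of death. However, this contribution is shared by sections from the same block, and your buffer-only controls show its size. It would compromise the screen only if it stained so many cells that little room remained for an increase. Nonspecific sticking of serum IgG, at roughly 50 µg/mL, should likewise be modest and broadly shared.

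A patient with no brain-binding IgG should therefore show about the same percentage of stained cells as the healthy donors, probably low and near the buffer-only value, though not necessarily zero. An occasional donor may score higher because of natural autoantibodies, but enterovirus 71 infection alone should not lift this patient above the donor range.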